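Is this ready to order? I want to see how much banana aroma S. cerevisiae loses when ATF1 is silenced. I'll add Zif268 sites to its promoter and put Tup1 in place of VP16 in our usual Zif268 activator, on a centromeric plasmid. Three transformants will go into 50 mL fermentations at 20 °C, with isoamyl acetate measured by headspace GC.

Best answer: Consider where else a repressor can sit when it needs only nine bases to bind. Sequences that short are scattered through a genome by luck, and neighbouring genes risk being silenced along with the intended one.

You'd have about 90 such matches besides ATF1. You may get nothing to inoculate, and any sickly culture could make less ester merely because it ferments badly, exaggerating ATF1's contribution.

So change the order. Yeast that tolerates a Zif268 activator can barely grow with Zif268–Tup1, probably because of that unintended silencing, and a centromeric plasmid doesn't protect it. Ask for TetR–Tup1, which leaves colony growth normal, with an SV40 nuclear localisation signal between the domains and the HAC1 promoter in front. Insert four tet operators at ATF1, confirm that its transcript falls, and compare aroma with the same edited strain lacking the repressor.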